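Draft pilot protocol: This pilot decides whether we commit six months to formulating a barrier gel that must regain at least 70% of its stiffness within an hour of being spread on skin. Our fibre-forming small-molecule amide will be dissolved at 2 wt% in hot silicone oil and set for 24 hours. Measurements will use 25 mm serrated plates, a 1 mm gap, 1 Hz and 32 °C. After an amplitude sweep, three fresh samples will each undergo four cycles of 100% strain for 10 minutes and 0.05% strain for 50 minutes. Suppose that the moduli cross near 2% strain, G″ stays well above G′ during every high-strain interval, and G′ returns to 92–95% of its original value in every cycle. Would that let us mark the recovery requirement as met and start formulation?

The proposed result would exclude several ordinary problems. The 0.05% probe is well below the 2% crossover and should not disturb rebuilding. The temperature suits skin, 50 minutes falls within the allowed hour, and three fresh samples make a loading accident unlikely. Serrations suppress simple wall slip.

The rheometer, however, measures torque and plate motion, and calculates moduli as though the whole gap deformed uniformly. A fibre network that yields near 2% could instead fail along one thin plane, including just beyond the serration tips. An oily layer there would absorb the motion and give G″ above G′ while most of the gel remained intact. Once that layer reconnected, the undamaged bulk would return nearly its original stiffness, cycle after cycle. True rebuilding and localized fracture can thus give the same trace. Nearly complete recovery without cumulative loss does not distinguish them, and small-molecule fibre gels often need heating to restore thoroughly broken networks.

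Spreading would leave little intact bulk. The test moves the plate rim only 1 mm each way, with a peak shear rate of about 6 s⁻¹. Assuming a finger speed of 10 cm/s over a 0.1 mm film, application imposes about 1,000 s⁻¹ and smears the entire material. The gel might recover from that, but the pilot would not have shown it, and six months depend on the difference.

The requirement should therefore remain open. Gel should first be spread thoroughly into a thin film at 32 °C, collected and loaded immediately, then followed at 0.05% strain against the modulus of undisturbed gel. Formulation should start if G′ reaches 70% within an hour of spreading. Confidence is high that this short test is needed, while localized fracture remains only a plausible risk.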